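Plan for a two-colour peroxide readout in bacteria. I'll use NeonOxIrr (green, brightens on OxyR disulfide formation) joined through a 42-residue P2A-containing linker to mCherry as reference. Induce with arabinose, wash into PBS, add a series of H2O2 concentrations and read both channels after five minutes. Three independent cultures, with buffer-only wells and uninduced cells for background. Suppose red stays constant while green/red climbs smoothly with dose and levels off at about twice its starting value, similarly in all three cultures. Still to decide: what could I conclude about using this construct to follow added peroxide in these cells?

My first thought concerns the linker. P2A causes skipping on eukaryotic ribosomes, but in bacteria I should expect mostly intact fusion protein. That suits a reference, since each indicator carries its own mCherry, but could the attached protein hinder folding or the OxyR movement? Forty-two residues make a long tether, and serious interference would leave me with little green signal or little response. A smooth, reproducible doubling shows that the sensor works. The fusion might have a somewhat different midpoint or amplitude from the free indicator, perhaps through energy transfer to mCherry, but that would matter only if I borrowed the free indicator's calibration.

Next I wonder whether the ratio could rise for another reason. Red is constant, so damage to the reference isn't responsible. Five minutes in PBS allows little new synthesis or maturation, and the buffer-only wells and uninduced cells cover background. A pH artefact would need substantial alkalinisation, which peroxide is unlikely to cause. A saturating rise in green is just what I expect from OxyR oxidation.

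I also need to consider what the dose means. Bacterial catalases and peroxidases keep internal peroxide below the external level, and a dense suspension can consume much of the addition within five minutes. That could shift the curve considerably between cell densities or strains, although the agreement among my three cultures suggests it is consistent under these conditions.

I can conclude that the construct gives a reproducible, dose-dependent ratiometric readout of added peroxide in these cells, with about a twofold range and mCherry as a stable reference. I would use the rising part of the curve, keeping density, induction and timing fixed, since doses on the plateau cannot be distinguished. The curve describes the five-minute response to added dose, and does not establish absolute cytoplasmic concentration or how well the signal follows falling peroxide.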